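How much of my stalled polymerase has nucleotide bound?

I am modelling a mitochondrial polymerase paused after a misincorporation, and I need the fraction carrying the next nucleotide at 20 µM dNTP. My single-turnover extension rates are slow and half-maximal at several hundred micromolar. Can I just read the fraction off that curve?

Best answer: Measure the net Kd separately, then use occupancy = [dNTP]/(Kd + [dNTP]), provided release outpaces chemistry. Your curve could underestimate occupancy severalfold, because rates may keep climbing after the site fills, perhaps through stimulation by a second nucleotide. That explanation rests on one polymerase, so check yours. Titrate a fingers-labelled enzyme on excess dideoxy-primed DNA, starting at low micromolar dNTP. Since blocking the primer can shift affinity, also collect stopped-flow traces with a normal primer and fit everything jointly with your product data. Use the resulting normal-primer Kd.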